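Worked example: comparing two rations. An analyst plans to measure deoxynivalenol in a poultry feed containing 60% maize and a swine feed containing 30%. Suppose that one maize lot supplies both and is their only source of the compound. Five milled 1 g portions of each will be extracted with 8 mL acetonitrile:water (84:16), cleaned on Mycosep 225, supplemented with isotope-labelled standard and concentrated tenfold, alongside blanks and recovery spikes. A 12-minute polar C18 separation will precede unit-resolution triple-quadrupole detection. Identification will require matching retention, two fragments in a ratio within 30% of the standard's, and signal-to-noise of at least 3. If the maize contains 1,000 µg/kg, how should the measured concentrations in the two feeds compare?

Your maize contributes 600 µg/kg to the poultry feed and 300 µg/kg to the swine feed. Extracting 1 g into 8 mL gives about 75 and 38 ng/mL, rising to 750 and 375 ng/mL after concentration. A typical 5 µL injection would contain roughly 2 to 4 ng, far above detection limits and normally manageable with standards spanning that range.

A feed component could coelute and share a transition at unit resolution. To distort the comparison appreciably, though, it would need to survive cleanup, match the retention time and contribute the equivalent of roughly 100 µg/kg while leaving the fragment ratio acceptable. Such interference is a concern near a signal-to-noise ratio of 3, but is unlikely against peaks this large.

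The feeds could also differ in ion suppression or recovery. Your labelled standard corrects suppression and losses after its addition, although it cannot correct extraction or cleanup losses. Deoxynivalenol extracts well in this solvent and passes through the column while interferences are retained, so there is no analyte-binding capacity to exhaust. A recovery difference of roughly 10% would only move the ratio to about 1.8 or 2.2, and your spikes would reveal it.

You should therefore measure about twice as much deoxynivalenol in the poultry feed as in the swine feed, approximately 600 versus 300 µg/kg, with both perhaps slightly lower before recovery correction.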